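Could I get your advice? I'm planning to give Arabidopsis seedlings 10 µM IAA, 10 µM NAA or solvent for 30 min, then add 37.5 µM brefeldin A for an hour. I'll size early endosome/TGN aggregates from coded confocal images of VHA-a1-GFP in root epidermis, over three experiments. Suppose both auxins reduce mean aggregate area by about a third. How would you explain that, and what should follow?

BFA makes the TGN/early endosomes cluster, and VHA-a1 is a resident of those membranes, so you're watching the compartment itself come together. Could auxin instead be moving the marker elsewhere, leaving normal aggregates partly unlabelled? VHA-a1 is an integral membrane subunit of the proton pump, so it can't just slip into the cytosol. A sizeable share would have to be trafficked away or degraded within 90 minutes, with BFA disrupting traffic for the last 60. That seems unlikely, and relocation on that scale would be evident in the images you're already collecting. I'd trust the marker.

Getting the same effect with IAA and NAA also argues against a quirk of the synthetic compound. Next I'd count aggregates per cell, since more numerous, smaller ones would fit incomplete coalescence, and then run a dose series and time course to distinguish delayed clustering from a lasting reduction.

My explanation would be that both auxins reduce BFA-induced aggregation of the TGN/early endosomes.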